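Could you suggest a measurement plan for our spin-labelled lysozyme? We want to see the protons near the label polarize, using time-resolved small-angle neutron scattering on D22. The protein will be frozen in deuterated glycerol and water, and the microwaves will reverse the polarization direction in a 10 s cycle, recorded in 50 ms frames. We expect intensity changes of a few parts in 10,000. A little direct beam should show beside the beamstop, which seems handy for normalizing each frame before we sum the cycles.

Reserve time for a cycled solvent blank, and drop that normalization. With your timing, D22's crossed-wire detector can modulate leaked beam by nearly one part in a thousand, more than your signal. Dividing by the spot would write this into every pixel. Summing cycles and subtracting their mean both leave it intact, and it likely spreads along the wires into low-Q data.

1. Adjust the beamstop to minimize leakage.
2. Measure matched solvent with the protein's microwave cycle, trigger, frames, geometry and beamstop, to comparable statistics. Check that it reproduces the modulation of any remaining spot.
3. Put both datasets on a common scale and subtract each one's cycle mean, giving Z(Q,k) for frame k.
4. With M = 200, calculate C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M).
5. Subtract the solvent's C and S from the protein's at each Q, which assumes a stable detector.

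This correction is workable, though it has not been shown to outperform fitting a time-dependent background. Make it your default, and look for the label's signal in the corrected coefficients.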